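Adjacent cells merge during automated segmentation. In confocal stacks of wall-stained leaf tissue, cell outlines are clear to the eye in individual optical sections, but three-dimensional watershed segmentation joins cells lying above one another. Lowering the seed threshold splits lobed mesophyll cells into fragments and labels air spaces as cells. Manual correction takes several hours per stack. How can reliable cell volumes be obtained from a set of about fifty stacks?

Segment a predicted boundary map instead of the raw stain. Walls lying parallel to the image plane are faint and blurred in z, so the watershed leaks through them, and no seed threshold will fix that.

1. Inspect XZ views and confirm the voxel sizes. If the missing walls are faintly visible, the stacks are probably usable. If absent, reimage with index-matched immersion, a 1 Airy unit pinhole and z steps of about 0.3 to 0.5 µm.
2. Run PlantSeg with a pretrained 3D confocal model, rescaling to its training voxel size. Use GASP or Multicut to rejoin fragments of lobed cells.
3. Remove air spaces afterwards, using chloroplast signal if recorded, or an object classifier based on size and shape.
4. If errors persist, fine-tune on a few corrected crops covering your genotypes and depths. Cellpose, trained on XY and orthogonal slices, is a good alternative.
5. Compare volumes with 30 to 50 hand-checked cells from separate stacks, then freeze the settings and batch all fifty.

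Exclude cells cut by the stack edges, remembering that this undersamples large cells, and correct z spacing for any refractive index mismatch. If automation still falls short, correct only a random sample of perhaps 20 cells per stack in napari, which is usually enough to compare mean volumes across plants.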